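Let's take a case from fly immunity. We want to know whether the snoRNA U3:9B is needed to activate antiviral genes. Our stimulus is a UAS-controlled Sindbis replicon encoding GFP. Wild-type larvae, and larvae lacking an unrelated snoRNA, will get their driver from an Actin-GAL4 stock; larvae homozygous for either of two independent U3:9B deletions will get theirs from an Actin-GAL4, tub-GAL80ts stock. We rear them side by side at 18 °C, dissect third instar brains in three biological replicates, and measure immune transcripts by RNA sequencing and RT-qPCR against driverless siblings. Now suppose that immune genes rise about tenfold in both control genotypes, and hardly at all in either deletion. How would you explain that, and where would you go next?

Two independent deletions agree, and an unrelated deletion behaves normally, which makes me want to credit U3:9B. But if that conclusion proved wrong, I would look for something else the two deletions share, and here it is the driver stock. Only they receive tub-GAL80ts.

GAL80ts is active at 18 °C, where it represses GAL4, and it needs a shift to about 29 °C to release that repression. These larvae never get one. The controls therefore transcribe the UAS replicon, while the deletion larvae should make little or none. Could leakiness rescue the comparison, given that a replicon amplifies itself? It might start replication in some cells, but I would need nearly equal viral RNA across the brain, and that is unlikely with GAL80 fully functional. The expected difference in stimulus is large enough to explain the entire result.

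None of the planned controls would expose this. Driverless siblings give a proper uninduced baseline, the unrelated deletion uses the unrepressed driver, and sequencing and RT-qPCR would agree because both accurately measure unstimulated brains.

My explanation is therefore that the replicon was never properly switched on in the deletions, leaving the role of U3:9B untested. I would first check brain GFP and measure replicon RNA in the existing samples, including viral reads in the sequencing data, expecting both to be far lower in the deletions. Then I would repeat with the same driver in every genotype, either Actin-GAL4 alone or Actin-GAL4 with tub-GAL80ts and an identical shift to 29 °C, including for driverless siblings. If immune induction still failed at comparable replicon levels, and a U3:9B transgene restored it, I would conclude that the snoRNA is needed.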